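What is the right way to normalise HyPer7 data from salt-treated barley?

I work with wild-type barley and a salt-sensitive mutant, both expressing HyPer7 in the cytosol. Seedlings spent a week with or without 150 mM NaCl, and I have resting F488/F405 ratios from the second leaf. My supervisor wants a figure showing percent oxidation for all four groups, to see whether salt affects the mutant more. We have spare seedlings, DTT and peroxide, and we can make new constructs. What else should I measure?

The most useful extra measurement is DTT against mock in each of the four groups. People usually assume that DTT defines zero, but it can oxidise HyPer7 in plants with disturbed redox balance, such as salicylic-acid-depleted or peroxidase-overexpressing leaves. If that happened in your salted mutant, its own calibration would make it look less oxidised than it is, possibly reversing your conclusion. Ordinary-looking resting ratios would not rule this out.

The evidence is from transiently expressing Nicotiana benthamiana at a single dose, and the explanation, peroxide made under reductive stress, is inferred. Here is how to find out for barley.

1. Infiltrate matched leaves with 10 mM DTT or mock solution and image both after three minutes. Accept DTT only where it lowers the ratio. A steady plateau proves nothing.

2. Express cytosolic ascorbate peroxidase (APX) with the sensor, and confirm that it lowers the ratio against an enzyme-free control in each genotype and salt condition. Use whichever of APX or DTT reproducibly gives the lower value as Rmin. If they agree, ordinary DTT calibration is fine.

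3. Do not add DTT to the APX leaves in the hope of a deeper minimum, because the ratio can climb.

4. Get Rmax from leaves without the APX construct, since the enzyme blunts the response. Use 10 mM peroxide, with a 0.1–10 mM series to establish saturation in every group. Image at roughly three minutes, as the signal can fade within ten despite continued exposure.

5. If the mutant has no usable minimum and the maxima are similar, put everything on wild-type endpoints, keeping sensor, leaf stage and microscope settings identical. Write "wild-type-referenced" on the axis. If the maxima disagree, plot ratios relative to wild-type mock.

6. Work out 100 × (R − Rmin)/(Rmax − Rmin). Tell your supervisor that this is an operational index, rather than a peroxide concentration or true percent oxidation.

Finally, confirm that each resting mean falls between its endpoints, and plot the raw ratios alongside. If the mutant differs only after normalisation, suspect your references.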